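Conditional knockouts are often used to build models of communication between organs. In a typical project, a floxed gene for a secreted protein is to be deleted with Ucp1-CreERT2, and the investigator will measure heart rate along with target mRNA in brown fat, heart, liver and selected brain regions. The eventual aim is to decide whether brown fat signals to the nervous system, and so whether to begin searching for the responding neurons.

A model of signalling between organs requires that the source be correctly identified. Normal mRNA in selected brain regions does not exclude a source elsewhere in the brain. In particular, Ucp1-CreERT2 mice bearing Ai9 can display recombination in a small proportion of choroid plexus cells. This probably reflects Cre activity, although it does not demonstrate deletion of any other floxed locus.

The driver should therefore be mapped first. Cross it to Ai9, retain the experimental age, housing and induction, and prepare Cre-negative and uninduced controls. Examine a broad range of organs for fluorescence, section those that are positive, and list all sites beyond brown fat.

The experimental allele is then tested directly. Remove the choroid plexus ahead of brown fat from several treated littermates of each genotype, and amplify the recombined allele from genomic DNA. The assay must detect recombined DNA at a proportion below that of the labelled cells. An absent product is reported as no detectable deletion, with the reporter finding stated. A Cre-dependent product demonstrates deletion. Where that could explain the heart rate, repeat the experiment with an independent driver before searching for responding neurons.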